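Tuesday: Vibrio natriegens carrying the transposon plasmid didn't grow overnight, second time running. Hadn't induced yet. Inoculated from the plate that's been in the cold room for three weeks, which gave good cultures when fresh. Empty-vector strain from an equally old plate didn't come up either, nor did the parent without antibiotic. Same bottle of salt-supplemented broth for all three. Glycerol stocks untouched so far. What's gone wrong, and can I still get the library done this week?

Your plates have almost certainly died. V. natriegens survives poorly at 4 °C, and three weeks is plenty to lose it. The parent failing without antibiotic clears the plasmid and selection, and yes, this week is still realistic.

Streak all three from glycerol today onto fresh salt-supplemented plates, with antibiotic where needed, keeping the stocks frozen. Expect colonies in six to eight hours at 37 °C, or overnight at 30 °C, which is the one to use if your plasmid is temperature sensitive. Start a selective liquid culture straight from the stock too, in fresh broth.

The shared bottle is the only other real suspect, so inoculate the frozen parent into both old and fresh broth. You should know within a few hours: growth in both confirms dead plates, while growth only in fresh means the bottle goes.

On Wednesday, subculture, check the plasmid by PCR, induce and plate. Harvest and freeze on Thursday, leaving Friday for any curing step or a repeat. If only the plasmid strain fails to revive, check the antibiotic concentration and retransform, which adds about a day.

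From now on, keep plates at room temperature and restreak weekly. Above all, don't park the library plates in the cold room before scraping them.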